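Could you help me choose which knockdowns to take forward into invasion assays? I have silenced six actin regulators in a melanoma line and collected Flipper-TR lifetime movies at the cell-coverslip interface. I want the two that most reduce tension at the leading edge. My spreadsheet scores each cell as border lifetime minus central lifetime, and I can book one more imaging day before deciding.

Rank the knockdowns by their lifetime slope from about 2 to 10 µm behind advancing edges, and spend that day imaging actin-arrested controls. Glass-adhered membrane reads roughly 0.25 ns below free membrane, which curves into the slice at the outline. The resulting 1–2 µm rim inflates your score even when actin contributes nothing.

Arrest shape-matched cells of each condition with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Subtract their profile from the untreated one at each distance. Choose the knockdowns that most flatten the remaining, roughly linear decline.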